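Recording from a cultured neuron is supposed to tell you what a missing protein normally does. Deplete DPP6 in mouse cerebellar neurons, though, and a recording at nine days understates the change in conductance seen after two weeks, probably because the cells are immature. Same-age controls don't help, since no control can supply an effect that hasn't developed yet. That holds for any measurement taken partway through a change.

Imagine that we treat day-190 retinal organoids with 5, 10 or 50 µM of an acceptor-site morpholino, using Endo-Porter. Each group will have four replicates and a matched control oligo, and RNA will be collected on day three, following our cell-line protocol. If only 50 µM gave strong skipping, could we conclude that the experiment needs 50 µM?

Every condition gets just one look, at a time chosen for different material. Such a design confuses how soon something works with how well it eventually works. Our 10 µM group resembles those young neurons: properly controlled, but examined prematurely. We would underestimate it and commit to a harmful concentration.

We could conclude only that 50 µM gives more skipping by day three. In mature organoids, the response to a low dose can grow for weeks, to something like a third of transcripts at week four, although data are few. Here we can also redose, which can push it past half. So give 10 µM weekly, harvest at four weeks, and check lactate dehydrogenase release, because damage increases from around 25 µM.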